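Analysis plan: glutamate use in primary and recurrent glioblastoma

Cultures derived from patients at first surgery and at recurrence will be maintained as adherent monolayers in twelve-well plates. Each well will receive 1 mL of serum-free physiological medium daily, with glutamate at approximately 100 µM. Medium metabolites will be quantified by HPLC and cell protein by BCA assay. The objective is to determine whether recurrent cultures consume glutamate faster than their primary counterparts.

The primary outcome will be the uptake rate during the initial decline after feeding. Such cultures can deplete glutamate in approximately 3 hours, so daily feeding may provide a short pulse and then some 21 hours near zero. A 24-hour difference would equal the supply in both groups and understate rates about eightfold or more.

Replicate wells and cell-free controls will be sampled at 0, 0.5, 1, 2, 3, 6 and 24 hours. Because reports of rapid depletion are inconsistent, each culture's curve will be inspected before a fitting window is chosen.

A line will be fitted to the early, approximately linear segment after correction for cell-free change. Uptake (nmol/h/mg) will be calculated as decline (µM/h) × volume (mL) ÷ protein (mg), and compared within patient pairs.

A fit will be accepted if several points lie well above the detection limit and removing the last barely alters the slope. Otherwise, the run will be repeated with earlier sampling or additional medium. Rates from exhausted endpoints will be labelled as lower bounds and excluded from the comparison.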